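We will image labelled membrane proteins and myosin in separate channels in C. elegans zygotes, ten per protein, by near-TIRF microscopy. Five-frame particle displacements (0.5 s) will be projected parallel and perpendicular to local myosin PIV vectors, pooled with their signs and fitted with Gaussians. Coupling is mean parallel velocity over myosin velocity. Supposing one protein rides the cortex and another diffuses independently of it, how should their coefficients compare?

Your readout responds to directional bias in particle steps. Diffusion broadens the signed displacement distribution, while transport shifts its centre. As rough figures, flow at 0.1 µm/s gives a 0.05 µm shift in 0.5 s, against a spread of about 0.3 µm for a diffusion coefficient of 0.1 µm²/s. Ten thousand independent steps would therefore locate the coefficient to roughly ±0.06.

Could the procedure give an uncoupled protein that shift? Projection cannot, because steps with and against the flow cancel when their signs are retained. Localisation error and losing long steps are also approximately symmetric. Mislinking could add bias if the tracker used the flow to predict positions, but you describe using PIV only for the subsequent projection. To mimic riding the cortex, any residual bias would have to approach the entire flow displacement, which is unlikely with resolvable particles.

Shared image motion could also imitate coupling, through embryo drift or myosin bleeding into the protein channel. However, drift would have to rival several micrometres per minute, visibly moving the embryo, and bleed-through would have to supply a substantial share of the tracks. Neither is likely with ordinary mounting and channel separation.

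You should expect a coefficient near 1 for the protein riding the cortex and near 0 for the independent diffuser. The rider's parallel Gaussian should be centred near myosin velocity multiplied by 0.5 s, and the diffuser's near zero. Both perpendicular distributions should be centred on zero, providing a built-in check for stray drift.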